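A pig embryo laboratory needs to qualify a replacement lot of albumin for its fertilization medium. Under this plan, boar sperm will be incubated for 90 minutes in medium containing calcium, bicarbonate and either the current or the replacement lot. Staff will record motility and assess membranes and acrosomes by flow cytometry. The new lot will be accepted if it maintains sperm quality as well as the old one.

Ordinarily we would run live sperm with propidium iodide, but capacitating media make motile cells agglutinate, and excluding those clusters enriches for dead, acrosome-damaged cells. The lot that supports better movement could therefore appear more toxic.

Instead, we will mark damaged cells with a fixable amine-reactive dye for 30 minutes and fix in 2% paraformaldehyde. Only then can clusters be broken up without altering the viability result. Washed cells will spend 10 minutes in 1% Triton X-100, be washed into Accumax, and receive titrated FITC-PSA for 10 minutes before analysis. Weak viability staining identifies sperm that were intact, while bright PSA identifies retained acrosomes.

The procedure rests on limited stallion evidence, so we will first verify it on highly motile boar samples. Microscopy should show single cells, and percent intact should be no more than a few points below percent motile. We will also watch for a gated fraction that rises as motility falls, which suggests remaining bias. Once these checks pass, the lots will be compared within each boar.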